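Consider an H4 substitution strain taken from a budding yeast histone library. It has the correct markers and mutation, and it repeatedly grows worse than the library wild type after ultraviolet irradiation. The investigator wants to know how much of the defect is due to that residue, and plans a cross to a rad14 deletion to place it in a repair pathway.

Write the observed defect, roughly, as D = A + S + e, where A comes from the allele, S from the stock's ploidy and other mutations, and e from noise. Repetition shrinks only e. Since S can have either sign, A could be zero or exceed D.

To remove S, integrate the allele into a fresh haploid and compare several independent isolates with an identically built wild type. Require the defect to recur and segregate with the allele.

Genome doubling preserves markers and mating, so before crossing, check DNA content by flow cytometry against haploid and diploid standards.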